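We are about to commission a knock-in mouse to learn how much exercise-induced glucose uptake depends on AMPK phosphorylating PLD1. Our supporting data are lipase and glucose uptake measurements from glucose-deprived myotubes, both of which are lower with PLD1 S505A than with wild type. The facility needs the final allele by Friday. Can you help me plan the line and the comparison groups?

Settle the allele in myotubes first, with S505Q as your leading candidate. Alanine at this site reportedly kills basal lipase activity, so that mouse could exaggerate phosphorylation's contribution by losing PLD1 catalysis altogether. Glutamine reportedly prevents phosphorylation without that damage, although the evidence is slim. Measure both variants in unstimulated cells at equal expression, subtract the empty-vector value, and divide by similarly corrected wild-type activity. Commission an allele only if its ratio is near one within replicate variation. Then compare knock-in and wild-type littermates at rest and after exercise.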